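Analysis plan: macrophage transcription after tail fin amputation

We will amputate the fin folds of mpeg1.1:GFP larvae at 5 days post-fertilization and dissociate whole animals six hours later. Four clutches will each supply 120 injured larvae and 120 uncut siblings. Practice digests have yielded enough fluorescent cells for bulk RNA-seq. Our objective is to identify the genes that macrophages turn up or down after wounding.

The conventional choice would be to sort GFP-positive cells, exclude autofluorescence and confirm purity by rerunning them. However, neutrophils, metaphocytes, NK-like cells and dendritic-like cells also express *mpeg1.1* at this age and pass those checks. A wound-induced change in their abundance would read as macrophage regulation.

We will therefore cross in red *mfap4* and a third-color neutrophil reporter. After cold trypsin digestion, with 1 µM actinomycin D in the digest and washes, we will collect live, green and red singlets lacking the neutrophil label. Nontransgenic, single-color and fluorescence-minus-one controls will set the boundaries.

Because this combination is unproven in our fish, pilot qPCR will compare double-positive, GFP-only and total GFP fractions. We require depletion of *mpx*, *cldnh*, *eomesa*, *flt3* and *rbp4*, the last marking an additional unidentified population. Dendritic-like cells may carry both reporters, so *flt3* deserves particular attention. In situ hybridization will quantify residual contaminants and excluded macrophages before we lock the gates. We will recheck these markers in every library.

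Should validation fail, we will use single-cell sequencing and aggregate identified macrophages within each biological replicate.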